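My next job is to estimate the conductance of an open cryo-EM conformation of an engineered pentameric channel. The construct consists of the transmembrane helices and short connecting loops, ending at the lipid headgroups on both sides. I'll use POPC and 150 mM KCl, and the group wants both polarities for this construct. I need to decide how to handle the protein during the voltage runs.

My default is to restrain the deposited backbone, though that would also lock whatever lies between the bath and the pore. A rigid, undersized antechamber can ration the ions available to an otherwise good conductor. Full-length receptors can suffer this at their extracellular fenestrations, losing inward current and appearing to rectify unless they are relaxed first.

But that requires an extracellular domain, and this construct has none. Both pore mouths face bulk solution, so there are no outer entry passages to freeze, and no reason to spend microseconds widening them.

I'll equilibrate the lipids and solvent, hold the backbone at the deposited coordinates with 5 kcal/mol/Å², and run three 150 ns replicates at each of 0, ±100 and ±250 mV. Then I'll convert net charge transfer to current and fit the two slopes.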